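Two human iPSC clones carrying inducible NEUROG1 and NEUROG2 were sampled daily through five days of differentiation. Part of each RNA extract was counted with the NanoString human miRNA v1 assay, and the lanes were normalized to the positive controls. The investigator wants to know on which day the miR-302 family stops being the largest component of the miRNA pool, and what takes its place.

A species can lead the count table only if its assay responds. Biology makes miR-124 a likely successor here, yet v1 can leave it at background. The table could then give both the wrong successor and too late a day, even if every leading count were validated.

Run qRT-PCR on the same extracts for miR-124 and at least two well-counted anchors, such as miR-96 and miR-302a. Confirm that the anchors' fold changes agree across platforms.

At threshold, starting amount × 2^Cq is roughly constant. Hence miR-124/anchor ≈ 2^(Cq_anchor − Cq_124), and on the panel's scale:

E = anchor count × 2^(Cq_anchor − Cq_124).

Average E across anchors for each clone and day, choosing another anchor if miR-302a nears background. Where the panel failed, use E and label it as qPCR-derived. If all other miRNAs sum to S, the miR-124 share is E/(S + E), and any other count C has share C/(S + E). Read the crossover from these shares, and see whether each anchor alone gives the same day.

This assumes comparable reverse transcription, near-doubling and representative anchor probes. Synthetic standards can calibrate the estimate and test the detection gap, for which evidence remains limited.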